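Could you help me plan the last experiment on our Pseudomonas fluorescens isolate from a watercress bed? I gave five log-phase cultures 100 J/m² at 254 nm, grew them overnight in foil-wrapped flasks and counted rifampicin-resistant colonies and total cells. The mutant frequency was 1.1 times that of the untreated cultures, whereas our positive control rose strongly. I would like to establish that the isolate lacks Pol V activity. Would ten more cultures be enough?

Spend those cultures on smaller doses. Sensitive pseudomonads can look unresponsive at 100 J/m² despite having Pol V, probably because mutants die before being counted. Neither replication nor a tolerant control rules that out.

1. Split each culture across 0, 2, 5, 10, 20 and 100 J/m².
2. Plate immediately for survival, then regrow in darkness.
3. Calculate resistant cells per viable cell, and divide each dose's median by the untreated median.

For now, record "inconclusive; lower doses not tested". Any claim about Pol V itself will need genetic evidence.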